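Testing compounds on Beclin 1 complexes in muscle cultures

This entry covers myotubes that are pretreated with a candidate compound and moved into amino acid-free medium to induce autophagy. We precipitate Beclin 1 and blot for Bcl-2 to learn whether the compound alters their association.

Starvation can itself separate these proteins, so an inhibitor may leave extra complex. Similarly, CGS9343B blocks EGF's rapid release of calmodulin from overexpressed KSR1 without altering resting binding. That precedent is narrow, so test your pair.

1. Follow starvation alone over time, because its effect determines the interpretation.
2. Give fed and starved cultures vehicle or compound, to separate baseline changes from blocked release.
3. Process all four identically, since cellular differences can survive precipitation.
4. Compare starved-minus-fed changes in Bcl-2 per recovered Beclin 1. A smaller fall from an unchanged baseline indicates inhibited release.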